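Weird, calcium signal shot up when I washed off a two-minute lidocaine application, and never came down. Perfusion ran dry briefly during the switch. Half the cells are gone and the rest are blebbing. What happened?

The dry spell almost certainly killed them. An air-liquid interface passing over cells strips some off and tears the membranes of others, so calcium floods in and stays high. Two minutes of lidocaine at usual concentrations is very unlikely to do that. Exclude the washout and start with a fresh coverslip.

Prime both lines, clear bubbles from the manifold and top up the reservoirs. Set the suction tip high enough that the cells stay covered when inflow stops, and match both lines at about 1 to 2 ml/min, since a surge can also strip cells. Rehearse on a blank coverslip.

Then run a buffer-to-buffer switch before repeating the lidocaine. If buffer alone raises calcium, there is still a mechanical problem. If only lidocaine does, check the dilution, osmolarity and pH, as the hydrochloride can acidify weak buffers and high millimolar doses can be toxic. If the switch stays unreliable, exchange solutions gently by pipette.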